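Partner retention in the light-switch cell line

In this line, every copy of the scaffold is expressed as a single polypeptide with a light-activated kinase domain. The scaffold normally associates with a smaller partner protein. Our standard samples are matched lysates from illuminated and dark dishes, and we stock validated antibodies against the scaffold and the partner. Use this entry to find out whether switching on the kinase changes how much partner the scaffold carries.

The usual first choice is a scaffold immunoprecipitation, and it is correct here. Kinase bait becomes necessary when a small kinase-bound pool is swamped by unbound complexes. In this line every scaffold carries the kinase, so both baits would collect the same population.

1. Precipitate the scaffold from both lysates, with IgG controls to reveal background.
2. Blot inputs and eluates for both proteins, because degradation could resemble release.
3. Compare partner/scaffold between light and dark, which corrects for recovery. Read a steady ratio as no detectable change in association.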